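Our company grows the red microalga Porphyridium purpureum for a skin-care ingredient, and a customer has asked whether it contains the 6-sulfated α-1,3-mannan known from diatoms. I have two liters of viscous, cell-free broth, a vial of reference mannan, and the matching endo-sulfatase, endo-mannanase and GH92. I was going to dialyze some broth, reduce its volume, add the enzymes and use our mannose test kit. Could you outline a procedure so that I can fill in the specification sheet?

Your procedure could return a blank whether or not the mannan is there. With diatom exudates, concentration and desalting can leave these enzymes unable to act until the glycan has been enriched by anion exchange. That observation is narrowly based and may not extend to red algae, but your broth is rich in other sulfated polysaccharide, a plausible inhibitor. You can check by comparing the digestion of reference mannan in dialyzed broth and in buffer, using the readout below.

Spend most of your effort on fractionation. Dilute a measured portion, say 200 mL, until it flows easily, and apply it to an anion exchanger without overloading. Collect increasing NaCl steps, including 1.35 M and 2.5 M, the usual starting wash and elution. Do not assume that your material follows the diatom pattern. Acid-hydrolyze a sample of each step, then pool and desalt those rich in mannose.

Set up the pool in 10 mM MOPS, pH 7.5, plus 0.5 M NaCl and sea salts for calcium. Give one half the three enzymes at 0.01–0.1 mg/mL each and the other half boiled enzymes.

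Before using your kit, add an exo-acting mannose-6-sulfate sulfatase. Without it, most of the released sugar remains sulfated and goes uncounted. PAHBAH is an alternative that needs no fourth enzyme. Back up any positive with fluorophore-assisted electrophoresis, looking for a ladder from the endo-enzymes and a sulfated monomer after GH92.

To state a content, subtract the boiled-enzyme reading and compare with identically digested reference mannan. Determine column recovery with a known quantity, for which about 80% is a fair expectation. Broth concentration is total eluted mannan divided by the product of recovery fraction and undiluted broth volume. Do not use the weight of isolated powder.

If you see nothing, spike the purified pool and plain buffer equally. Enter "not detected" only if both gain a similar signal, noting that other mannans are not excluded. Otherwise enter "inconclusive," purify further and retest.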